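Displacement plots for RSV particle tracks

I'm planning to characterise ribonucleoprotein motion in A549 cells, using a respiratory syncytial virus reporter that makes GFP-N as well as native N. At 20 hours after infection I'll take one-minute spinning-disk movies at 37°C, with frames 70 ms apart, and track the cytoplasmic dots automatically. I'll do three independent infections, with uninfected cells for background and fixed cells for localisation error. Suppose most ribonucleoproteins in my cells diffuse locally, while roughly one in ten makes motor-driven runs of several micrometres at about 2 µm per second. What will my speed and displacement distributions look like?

GFP-N could slow viral multiplication, but native N is also present to build the nucleocapsids, and a lower yield would mainly mean fewer dots. To change these plots, the tag would have to alter how individual particles move, and you have already specified the motion in your cells. It doesn't affect the prediction.

At 2 µm/s, a particle advances 0.14 µm per frame, and a 3–6 µm run lasts about 20–40 frames, which is easy to follow. For the majority, an illustrative diffusion coefficient of 0.01 µm²/s gives steps of roughly 0.05 µm. That is an apparent frame-to-frame speed near 0.7 µm/s, before localisation error, even though those particles go almost nowhere. Over one second, however, they move only about 0.2 µm, against 2 µm for a run, so windows of 0.5–1 second will separate the behaviours well. Pauses will pull whole-track average speeds below the true running speed.

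Expect both distributions to be strongly right-skewed. Speeds will have a dominant low peak, with a small shoulder or second peak near 2 µm/s that is clearest in windowed peak speeds or isolated runs. Displacements will cluster at around a micrometre or less, depending on track length and confinement, with roughly a tenth of particles forming a tail out to several micrometres. The medians will describe local diffusion, and the motor-driven transport will appear in the tails.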